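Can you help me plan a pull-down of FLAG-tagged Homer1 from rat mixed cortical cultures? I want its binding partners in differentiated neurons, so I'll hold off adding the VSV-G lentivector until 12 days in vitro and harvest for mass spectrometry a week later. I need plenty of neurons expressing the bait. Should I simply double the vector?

Before spending more vector on these less receptive neurons, try hyaluronidase, which increases the proportion transduced. Add fresh bovine testicular Type I-S with your usual dose at 0, 10 and 30 U/mL, leaving it at least two days. Those levels alone don't cause detectable extra death, but stronger ones can kill. Check death after three days, then neuron counts, FLAG-positive fraction and recovery of a known partner per unit bait after seven, since unchanged physiology isn't guaranteed. Scale up the lowest helpful dose that preserves neurons and binding, or otherwise skip it.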